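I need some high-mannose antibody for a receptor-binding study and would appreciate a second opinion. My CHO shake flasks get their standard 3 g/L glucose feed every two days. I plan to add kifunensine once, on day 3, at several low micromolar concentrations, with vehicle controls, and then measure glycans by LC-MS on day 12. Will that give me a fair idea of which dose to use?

The usual design, a bolus over full glucose, has the flaw that it can hide the activity of sugar precursors such as galactose. Those deserve a retest in which they replace part of the glucose. That remedy needs checking locally, since findings vary and ratio remains entangled with dose and timing.

Kifunensine, though, is a mannosidase inhibitor and supplies no sugar, so your design is fine. Keep the glucose feed, run your doses in replicate, and compare with vehicle. Use the lowest concentration that gives enough high-mannose antibody at acceptable viability and titer.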